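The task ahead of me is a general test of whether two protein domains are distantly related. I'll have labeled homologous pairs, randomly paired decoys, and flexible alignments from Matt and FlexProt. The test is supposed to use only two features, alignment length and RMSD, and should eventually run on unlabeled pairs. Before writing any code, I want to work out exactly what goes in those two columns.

Length is easy: it's N, the count of matched residue pairs. For RMSD, my instinct is to use the value after bending, since it forgives evolutionary distortion. But it forgives a great deal in decoys too. With these two aligners, the classes separate better when the same matches are measured rigidly. Perhaps decoys share small structural motifs, though I don't need that guess to be right.

So my code must accept a correspondence and two original coordinate files, and never apply the fragment transformations. It will center both sets of matched Cα atoms, find one Kabsch rotation, and return the root mean square of the remaining distances.

The decision will be "homolog" when RMSD − mN falls below t. I'll search m and t for the highest rejection of random decoys subject to at least 90% homolog recall. Entire superfamilies will stay out of that search for testing against realistic decoys, and I'll examine false negatives for hinges.

My two columns will be N and rigid RMSD.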